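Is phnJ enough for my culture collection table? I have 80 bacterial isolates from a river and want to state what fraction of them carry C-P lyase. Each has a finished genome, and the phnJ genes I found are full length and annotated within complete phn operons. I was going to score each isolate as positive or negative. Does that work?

Divide the number of positive isolates by 80, counting each isolate once, and report that fraction. A lone marker becomes unreliable when you count short metagenomic reads, because fragments of other proteins can be mistaken for it. That is when you need several required subunits to agree in abundance, taxonomy and trend. You have entire genes in complete operons on finished genomes, so that source of error is absent and your scoring works. Describe the result as genetic potential within your collection, since cultured isolates need not represent the river.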